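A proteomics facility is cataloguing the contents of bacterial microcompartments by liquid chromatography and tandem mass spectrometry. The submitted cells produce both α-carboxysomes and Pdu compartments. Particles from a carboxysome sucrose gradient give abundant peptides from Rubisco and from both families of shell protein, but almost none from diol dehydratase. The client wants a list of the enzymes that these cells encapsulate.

An enzyme's signal is roughly proportional to C × r + P × s, where C and P are its amounts in carboxysomes and Pdu particles, and r and s are their recoveries. A carboxysome purification can make s nearly zero despite similar particle sizes, leaving P undetermined. Pdu shell peptides cannot establish recovery, because shells mix.

Finding P therefore requires a second preparation. Divide unlysed culture, run the standard carboxysome and Pdu protocols unchanged, and measure both enzymes in each. Evidence comes from one host, so verify selectivity with single-operon strains.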